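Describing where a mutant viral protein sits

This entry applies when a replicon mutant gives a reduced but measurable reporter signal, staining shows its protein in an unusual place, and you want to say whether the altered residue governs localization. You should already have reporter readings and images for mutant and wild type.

1. Choose two equally impaired mutants from a functionally separate region, because low replication might itself alter staining.
2. Verify the match using viral protein and reporter signal (imaging-time value over four-hour value, relative to wild type), since healthier controls prove little.
3. Image all replicons together with wild type. Normal-looking controls argue against low replication as the sole cause, while shared changes leave specificity unproven.
4. Confirm any complementary plasmid result, normal or abnormal, in replicating cells, because the systems can disagree.
5. Check reproducibility in your own system, because experience differs among laboratories.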